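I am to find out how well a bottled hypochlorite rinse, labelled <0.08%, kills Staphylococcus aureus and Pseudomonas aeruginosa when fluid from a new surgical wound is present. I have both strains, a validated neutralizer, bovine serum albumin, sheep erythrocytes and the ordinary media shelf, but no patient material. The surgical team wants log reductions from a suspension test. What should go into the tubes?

My biggest decision is what stands in for the wound fluid. The EN 13727 clean load, a 0.3% albumin stock, would be easiest, but with this rinse it gives roughly 3–5 log10 more killing than acute exudate does when both are diluted tenfold in the test.

The dirty stock tempts me, since 3% albumin with 3% erythrocytes resembles exudate in total protein. Yet it errs the other way and makes the rinse look too weak. Matching protein won't get me matching killing. Peptone broth with a little albumin comes much closer on average, so I'll build that.

First I'll make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. I'll trust the weighed amounts. A bicinchoninic acid assay greatly underreads peptone, and adjusting to its reading would have me adding far too much.

Next I'll suspend each strain in that broth in place of the standard diluent. This is the step to underline on my bench sheet, because it is how the peptone gets into the tube.

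Then I'll combine 1 mL of suspension with 1 mL of 3 g/L bovine serum albumin and leave it for two minutes at room temperature. The erythrocytes stay in the fridge. Adding 8 mL of rinse starts the clock and leaves me with 2 g/L peptone and 0.3 g/L albumin. At 1, 5 and 15 minutes I'll neutralize samples and plate them, then subtract log10 survivors from the log10 starting count in the mixture.

The surgeons should know that this approximates diluted acute exudate, and that the agreement isn't established for a wound that is bleeding. I'll put that sentence under the table and give them the peptone-plus-albumin reductions as my answer.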